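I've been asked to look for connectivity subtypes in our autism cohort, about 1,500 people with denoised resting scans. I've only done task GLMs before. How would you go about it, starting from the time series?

I'd build one connectivity matrix per person, remove nuisance effects, and then test whether clusters describe the data better than a continuum does. Autism variation is often continuous, and clustering returns groups regardless.

- Start with quality control. Reasonable limits are mean framewise displacement below 0.2 to 0.3 mm and at least five usable minutes. Record who you lose, since exclusion tends to remove younger and more affected people.
- Set aside a third of the sample for replication, ideally whole sites, keeping relatives together.
- Extract regional time series with the Schaefer 200 atlas plus subcortical regions. Nilearn handles this and the connectivity step. If you later try stochastic PROFUMO, which estimates each person's own networks, start with 100 to 150 modes and check that they aren't empty or artefactual. Fits of around 25 can merge distinct signals and create spurious differences between people.
- Compute Fisher-transformed correlations, which take the place of your task betas. Tangent-space connectivity is a good second analysis and is often more sensitive to individual differences.
- Adjust for age, sex and motion, and harmonise sites with ComBat. If you have controls, express each edge as a deviation from their age and sex norms.
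- Reduce to about 20 to 50 principal components, then fit k-means or Gaussian mixtures with two to eight clusters and many restarts.
- Check stability over a few hundred 80% subsamples. Compare cluster separation with simulations from a single Gaussian with the same covariance, because even a continuum can split reproducibly.
- Cluster the held-out sample independently and compare those labels with the ones your discovery model assigns. Then test symptoms, IQ and adaptive function, which you should keep out of the clustering.

Before interpreting anything, see whether site, motion or medication predicts membership. The first two are common sources of convincing false subtypes.

If the clusters don't beat the null, report dimensions instead. Cross-validated partial least squares or regularised CCA is the better choice when the real question is how connectivity relates to symptoms, while HYDRA suits finding distinct ways of differing from controls. Run 50 people through first and check that their average matrix shows clear network blocks.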